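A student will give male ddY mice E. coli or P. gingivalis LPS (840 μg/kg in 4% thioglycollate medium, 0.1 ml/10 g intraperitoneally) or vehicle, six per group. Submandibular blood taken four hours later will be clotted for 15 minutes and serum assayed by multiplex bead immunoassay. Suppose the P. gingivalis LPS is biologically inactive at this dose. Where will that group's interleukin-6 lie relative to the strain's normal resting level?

If the LPS does nothing, I'd expect these mice to match the vehicle group, so I need to ask whether vehicle mice are at rest. The usual LPS challenge relies on pyrogen-free saline, which provokes almost no inflammation. Four percent thioglycollate medium lacks that property, since it is a standard irritant for inducing sterile peritonitis.

A mouse of roughly 30 g receives 0.3 ml. That is less than the millilitre or more commonly used to elicit macrophages, but still a substantial stimulus. Resident macrophages and mesothelium release interleukin-6 within hours, and some reaches the blood. Four hours falls within this acute response, and resting serum levels are so low that modest spillover could multiply them.

I also wonder about handling and the needle, but their effects should be small and largely over by then. Fifteen minutes of clotting is too brief for appreciable new cytokine synthesis.

I therefore expect interleukin-6 above the strain's resting level, similar to the thioglycollate controls and probably well below the E. coli group. That elevation would not show P. gingivalis LPS activity, which must be judged against vehicle. To measure resting levels, I'd add untreated mice, and to test LPS without background peritonitis, I'd give it in saline.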